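In a membrane of short, saturated lipids, a transporter can keep working at an inhibitor dose that suppresses it in more natural lipids. The drug must pass through the membrane to bind, and possibly enters the artificial one poorly.

In a tadpole tail, the rod called the notochord stains well for RNA when freshly severed, but weakly when sealed by healing. Here restricted entry is established. Both cases warn that a sound reagent can fail because of what surrounds its target.

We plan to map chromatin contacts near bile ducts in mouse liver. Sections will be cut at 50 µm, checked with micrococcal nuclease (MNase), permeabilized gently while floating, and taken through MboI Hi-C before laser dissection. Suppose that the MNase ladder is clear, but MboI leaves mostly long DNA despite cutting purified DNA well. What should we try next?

Start by matching the parts.

| Part | Transporter | Tail | Liver |
|---|---|---|---|
| Agent | Inhibitor | Staining reagents | MboI |
| Obstacle | Bilayer, possibly | Sealed notochord | Fixed tissue, possibly |
| False verdict | Weak drug | Little RNA | Uncuttable chromatin |

The table points towards improving access before abandoning the sample. We cannot exchange the surroundings as we could lipids, because cells must stay in place, but we can open them by cutting. The MNase result is no objection, since that smaller enzyme succeeds in liver too thick for MboI.

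Reduce the thickness to about 10 µm, above which MboI digestion of liver is poor. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C and cut at 8–10 µm in ice-cold PBS. There is then no need to permeabilize so gently: after lysis, use 1.2% SDS at 65°C for an hour, followed by 1% Triton X-100 at 37°C for 15 min. Digest overnight with MboI and repeat the gel, which should now show a shorter smear.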